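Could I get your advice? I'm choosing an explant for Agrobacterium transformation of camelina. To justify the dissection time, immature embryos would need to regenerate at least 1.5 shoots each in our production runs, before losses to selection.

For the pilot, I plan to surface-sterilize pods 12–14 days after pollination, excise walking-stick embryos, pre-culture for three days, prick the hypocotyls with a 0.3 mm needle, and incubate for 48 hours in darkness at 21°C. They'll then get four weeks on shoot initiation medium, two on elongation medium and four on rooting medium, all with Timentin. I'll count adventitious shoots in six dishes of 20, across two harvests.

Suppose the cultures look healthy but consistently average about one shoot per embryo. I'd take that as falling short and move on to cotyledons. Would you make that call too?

Your threshold concerns shoots in production, so let's walk an embryo through the pilot and see whether it has the same experience. It is sterilized inside the pod, which should shield it, and picking the walking-stick stage limits differences in maturity. Dissection and pricking could cost us some competent tissue, but production pays that cost too. Timentin might influence regeneration, yet it would also be present in real runs.

Then we reach the 48 hours in darkness at 21°C. This looks like co-cultivation, but as described, no Agrobacterium is added. In production, those wounded hypocotyl cells would spend two days with live bacteria while their developmental fate is still being set.

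We might assume that infection can only reduce regeneration, making one shoot per embryo a ceiling. It certainly can cause browning and cell death. However, even disarmed bacteria provoke defence and wound responses that interact with auxin and cytokinin signalling, and in young embryonic tissue that stress could recruit cells that would otherwise never form shoots. We cannot tell which effect wins, and we need only another half shoot per embryo to reverse the decision. Setting aside selection losses does not remove this gap, because infection acts before selection. Healthy, consistent dishes would only establish the uninfected yield.

Further along, shoots might stall during elongation or be lost at transfer, but the same handling applies in production, and four weeks of initiation seems a fair opportunity. Mistaking the original apex for an adventitious shoot would inflate the count, so it would not explain a shortfall.

I would not move to cotyledons on that result alone. Make one change: inoculate a parallel set of embryos with your production strain under production conditions, leave out selection, and apply the 1.5 threshold to that set. If it also averages about one, move on. I am unsure whether infection will raise the yield, but fairly confident that omitting it risks rejecting a usable explant.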